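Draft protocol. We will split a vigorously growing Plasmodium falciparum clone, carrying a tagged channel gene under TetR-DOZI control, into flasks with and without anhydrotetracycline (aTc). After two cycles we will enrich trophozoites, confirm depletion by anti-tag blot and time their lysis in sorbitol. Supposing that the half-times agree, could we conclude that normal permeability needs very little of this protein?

Comments. Your only baseline is itself an intervention. A baseline that shifts the outcome in the treatment's direction leaves less effect to find. In infected mice, for instance, the solvents DMSO and polyethylene glycol can ease disease themselves, shrinking a dissolved drug's apparent benefit.

Your aTc flask may likewise start with reduced permeability, probably through incomplete restoration of translation, and you could dismiss a protein that matters.

So you could not draw that conclusion. A TetR-DOZI line can grow well with both arms defective, and their ratio cancels the shared loss. Please amend as follows.

1. Include the unmodified parent, with and without aTc, at matched stages.
2. Express absolute permeability as the reciprocal of the lysis half-time.
3. Compare each engineered arm with the matching parent, giving confidence intervals.
4. If both are equally low, report an impaired line in which further depletion had no detectable effect.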